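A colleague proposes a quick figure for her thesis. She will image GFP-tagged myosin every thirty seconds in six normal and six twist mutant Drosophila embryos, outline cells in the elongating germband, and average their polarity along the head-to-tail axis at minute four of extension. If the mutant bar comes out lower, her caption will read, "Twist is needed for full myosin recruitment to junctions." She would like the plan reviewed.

That caption would mistake direction for strength. Turning a cell's polarity 30° off axis halves this score with myosin unchanged, and in the early germband such misalignment widens the gap between twist and normal embryos. Other labs' results are mixed, so she should test her own movies. She should take the period-2 Fourier component of intensity around each cell before averaging, then plot its amplitude, the amplitude's rate of change and absolute misalignment. If misalignment differs and the gap shrinks, the caption should describe alignment. If amplitude or rate differs, she should measure myosin density on back-to-belly junctions before claiming recruitment.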